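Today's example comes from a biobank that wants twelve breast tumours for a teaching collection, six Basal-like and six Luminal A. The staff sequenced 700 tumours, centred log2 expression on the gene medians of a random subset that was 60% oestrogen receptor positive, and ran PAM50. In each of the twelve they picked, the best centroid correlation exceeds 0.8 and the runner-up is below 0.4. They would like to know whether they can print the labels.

A hasty verdict that these labels are unreliable would mistake which tumours are at risk. Redrawing a random reference changes roughly one PAM50 call in twenty because many tumours sit almost level between two centroids. For those, we would recentre on the equally weighted average of the preliminary subtype means from the whole cohort. But look at our twelve. Every winner leads by more than 0.4, and the small shift from another draw will not close that gap. The ordinary median-centred calls stand, so the biobank can print its labels.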